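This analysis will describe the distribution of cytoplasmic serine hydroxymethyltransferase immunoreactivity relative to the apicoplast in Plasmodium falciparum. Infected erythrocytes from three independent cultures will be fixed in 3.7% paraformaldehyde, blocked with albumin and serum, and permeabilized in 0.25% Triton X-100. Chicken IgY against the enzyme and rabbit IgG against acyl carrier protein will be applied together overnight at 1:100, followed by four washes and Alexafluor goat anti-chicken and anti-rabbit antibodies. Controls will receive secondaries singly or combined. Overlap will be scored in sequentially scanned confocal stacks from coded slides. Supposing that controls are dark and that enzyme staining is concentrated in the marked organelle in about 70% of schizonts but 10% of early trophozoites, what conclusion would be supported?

My first question is whether the antibodies could produce the overlap themselves. Secondary-only controls cannot reveal the anti-chicken reagent recognizing rabbit IgG, or one primary binding the other. To explain the result, though, that binding would have to be strong in schizonts and nearly absent in trophozoites, whose apicoplasts are also coated with rabbit antibody. Cross-binding should follow the marker at both stages. A much brighter schizont marker might lift a weak cross-reaction above threshold, but IgY and mammalian IgG are antigenically distant, so I think this unlikely. A slide with only the rabbit primary and both secondaries would check it cheaply. Sequential scanning already limits bleed-through.

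I also wonder about scale. Confocal overlap scoring works best in large, spread cells with well-separated organelles. A schizont is only about five micrometres across, and its branched apicoplast runs close to the mitochondrion. A larger organelle will overlap more diffuse signal by chance, but that would not make staining concentrate along it, which is the supposed observation. The resolution does prevent me from distinguishing the lumen from the surrounding membranes or closely apposed structures.

Finally, formaldehyde alone preserves infected erythrocytes less well than it does typical adherent cells, so Triton may remove some soluble enzyme and sharpen organelle contrast. That could shift the percentages, but it would have to act very differently at the two stages to create a sevenfold difference, and I see no particular reason to expect that.

I would conclude that the enzyme's immunoreactivity shows a stage-dependent association with the apicoplast, common in schizonts (about 70%) and uncommon in early trophozoites (about 10%). That is the description the analysis set out to give. Showing that the enzyme itself is imported or active there would require separate evidence.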